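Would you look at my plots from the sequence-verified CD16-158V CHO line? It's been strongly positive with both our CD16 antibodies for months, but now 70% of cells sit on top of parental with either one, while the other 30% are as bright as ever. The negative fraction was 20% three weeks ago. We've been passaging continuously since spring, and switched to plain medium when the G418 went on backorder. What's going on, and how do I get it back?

From your description, nonexpressing cells are outgrowing the expressers now that selection is off. They have probably silenced or lost the transgene. Loss with both antibodies, alongside an unchanged bright population, argues against a staining problem.

1. Thaw an early vial if you have one, as that's the quickest fix. Let it recover for a day or two, restore selection and confirm expression.
2. Otherwise, freeze some of the current culture now and sort the bright 30% soon, since they're losing ground. Anti-CD16 magnetic enrichment also works if sorter time is scarce.
3. Borrow G418 or buy it elsewhere, where it may be sold as Geneticin. Use your established dose, typically 400 to 800 µg/mL for CHO, with parental cells as a kill control. Selection alone may clear the negatives in one to two weeks, but any that remain resistant will need sorting out.
4. If negatives return under selection, single-cell clone the bright cells and keep clones that stay uniform for a month.

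Parental contamination would look similar, but the same rescue applies. Once the line is over 95% positive, check for mycoplasma, bank plenty of vials and restart from one every two months or so. Flag recent assays too, because the shrinking positive fraction could have lowered binding signals.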